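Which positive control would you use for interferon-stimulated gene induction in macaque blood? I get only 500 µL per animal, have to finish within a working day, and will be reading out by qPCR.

I'd use recombinant type I interferon, either human IFN-α2 or universal type I IFN, at 1,000 IU/mL for 4 hours. Both work on rhesus and cynomolgus cells, and because they act directly on the receptor, the response doesn't depend on a few fragile plasmacytoid dendritic cells.

Collect into heparin and start within about two hours. Use 100 µL of blood plus 100 µL of warm RPMI per well at 37 °C with 5% CO2. Duplicate vehicle and interferon wells take 400 µL, or single wells leave room for two test conditions. Keep the interferon in single-use aliquots with carrier protein at -80 °C, since it loses activity through adsorption and refreezing.

Stop the cultures with a lysis reagent suitable for whole blood, such as three volumes of TRIzol LS, then do a column cleanup with DNase. Extraction, reverse transcription and qPCR take about four more hours, so freeze the lysates at -80 °C if the day runs short. Heparin carryover can inhibit the reactions, so check on your first run that a tenfold RNA dilution adds about 3.3 cycles. A smaller shift suggests inhibition, which dilution or heparinase treatment should fix.

Measure MX1, ISG15 and IFIT1 against two reference genes, such as RPL13A and TBP, with primers checked against your macaque species. Expect roughly tenfold induction or more over each animal's own vehicle well. If one animal responds weakly, look at its baseline first, because infection can leave these genes already elevated. If they all do, try fresh interferon.

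If you need to show that the blood can make its own interferon, R848 at 1 µg/mL for 4 to 6 hours is the better control, although it also induces inflammatory cytokines. It is also the one to add for animals previously dosed with human interferon, which may have neutralizing antibodies.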